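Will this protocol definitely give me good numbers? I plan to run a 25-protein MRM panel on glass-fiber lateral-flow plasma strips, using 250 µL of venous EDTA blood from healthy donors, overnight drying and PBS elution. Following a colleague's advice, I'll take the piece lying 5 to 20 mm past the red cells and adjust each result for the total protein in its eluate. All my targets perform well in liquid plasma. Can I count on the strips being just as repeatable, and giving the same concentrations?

You can expect about the same repeatability, but you cannot count on the same concentrations.

With the preparation you describe, the membrane just ahead of the red cells is unusually rich. Its first 5 mm releases nearly two times the protein per area of the 15 mm after it, over which the yield declines by around a quarter. Your cut makes the pieces comparable in position. It isn't a proven way of improving precision in itself, as the rich band has similar relative precision. The established gain comes from your adjustment, which deals with whole strips reading high or low across the panel. For targets like yours, it lowers the average CV by more than half, to near the liquid value, and brings the noisier ones under 20%.

Here is how to carry it out:

1. Mark 5 mm and 20 mm from the red-cell edge on each dry strip, and remove one 1.5 × 1.7 cm piece between the marks.
2. Elute in a constant volume of PBS, measure total protein and process equal volumes for MRM.
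3. Average the total protein over all strips. Multiply each response by that average divided by the total for its own strip.
4. Keep the unadjusted numbers too, because genuine differences in total protein between donors vanish in step 3.
5. Prepare liquid plasma from the same draws and compare it with the strips, target by target.

The last step matters because a repeatable number can still be biased. Expect a minority of proteins to be off by more than twofold even when you do everything correctly. Hemoglobin, carbonic anhydrase 1 and peroxiredoxin-2, which come from red cells, read high.

The distances belong to one strip design, so on a different one, first compare raw protein per area in consecutive 5 mm sections of three strips from one draw, and start where it flattens out. Then go ahead with your protocol, and quote absolute concentrations for the targets that agree with the matched liquid.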